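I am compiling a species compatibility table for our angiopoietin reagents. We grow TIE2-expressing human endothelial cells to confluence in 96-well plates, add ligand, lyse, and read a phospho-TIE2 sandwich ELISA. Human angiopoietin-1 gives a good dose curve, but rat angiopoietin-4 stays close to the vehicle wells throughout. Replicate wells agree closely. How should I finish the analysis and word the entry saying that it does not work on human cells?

That entry could label a weak agonist as species-restricted. Like a blot, your ELISA pools receptor from entire cells, whereas a weak angiopoietin may activate only a small amount where cells touch. The well changes by 1 + f(k − 1), where f is the responding fraction of baseline signal and k is its fold increase. If a twentieth of the signal tripled, you would read only 1.1-fold. A good angiopoietin-1 curve does not show that you could detect this.

Base the entry on a measurement made inside the junctions:

1. Seed the same cells on coverslips and let them become fully confluent.
2. Apply the rat protein for one hour, titrating from a few hundred ng/mL. Include vehicle, angiopoietin-1 for activation, and angiopoietin-2 for recruitment with little activation.
3. Fix and co-stain for total TIE2, phospho-TIE2 (Tyr992) and nuclei. Acquire every image with the same settings, avoiding saturation.
4. Have a colleague code the files. Choose cells at random and outline several hundred contacts per condition with the phospho channel off.
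5. Subtract background from each channel, then divide phospho-TIE2 by total TIE2 within every outline. This is the essential step, because it isolates the responding pool and corrects for receptor simply gathering there.
6. Run at least three independent experiments and compare their summary ratios with vehicle. Let the variation among vehicle samples tell you how small a rise you could detect.
7. Verify specificity by TIE2 knockdown, and seek functional support, such as TIE2-dependent lumen enlargement in spheroids in fibrin.

If the ratio rises reproducibly, enter "weak, junction-localized agonist," using a parallel blot to describe overall strength. If it also stays flat and the controls behave, enter "inactive under the tested conditions." List the cells, lot and dose either way. There is no established universal cutoff, and experience is limited to a few ligands in TIE2-overexpressing umbilical vein cells.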